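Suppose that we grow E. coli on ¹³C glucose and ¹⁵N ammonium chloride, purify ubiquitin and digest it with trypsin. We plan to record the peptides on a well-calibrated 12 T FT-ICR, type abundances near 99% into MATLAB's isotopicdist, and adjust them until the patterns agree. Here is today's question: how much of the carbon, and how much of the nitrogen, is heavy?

Test the simulator first, because near full labeling, edited isotopicdist can misplace peptide peaks by over 5 ppm, while your spectrometer is good to 1 ppm. Simulate 100% enrichment. The lightest peak belongs at the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Compare centroids with js-emass at 99% too. If either comparison misses by about 1 ppm or more, move to js-emass and redo the 100% check. Looser matching lets wrong carbon and nitrogen pairs win, so fit both enrichments at a 1 ppm tolerance.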